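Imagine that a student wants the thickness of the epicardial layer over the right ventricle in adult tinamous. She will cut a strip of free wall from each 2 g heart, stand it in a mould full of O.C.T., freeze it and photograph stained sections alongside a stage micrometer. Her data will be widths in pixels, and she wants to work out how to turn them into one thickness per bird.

The usual approach is to embed, freeze and read the width from the image, and its flaw is that a slanted cut makes a layer look thicker. Treat the layer as a slab of thickness t. A cut tilted by θ from the perpendicular crosses it over a distance w, where t = w × cos θ. If that distance spans p pixels at s micrometres per pixel, then t = p × s × cos θ. Standing the strip on edge, as is routine, makes θ nearly zero. Even a ten-degree tilt adds under 2%.

This reasoning requires an intact wall. Rupture at freezing is expected when whole bird ventricles are filled with one predicted stroke volume of O.C.T., which is why those receive half. Here the tissue is an excised strip and no chamber is filled, so stroke volume never enters the calculation.

She should therefore cover each strip fully, freeze it as usual and cut perpendicular to its surface. Each bird's thickness is then the mean of p × s along its strip.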